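A rule established on one kind of sample makes other kinds look deceptively similar to it.

Users of our rheometer see this when they predict a bath-printed gelatin hydrogel's stiffness from a casting. The print can be more than tenfold softer, probably because bath particles lodge inside it and later melt away.

Allergen testers see it when they apply a concentrated reference's recovery to traces of egg in baked food. The assay can miss a larger share at low levels, for reasons still unknown, so contaminated products may pass.

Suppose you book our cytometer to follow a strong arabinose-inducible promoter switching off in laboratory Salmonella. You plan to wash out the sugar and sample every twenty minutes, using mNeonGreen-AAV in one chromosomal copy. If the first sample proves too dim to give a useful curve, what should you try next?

Ask what your expected brightness was based on, since borrowed estimates drift toward their origin. Plasmid reporters are your casting or concentrated reference, and they overpromise. At single copy, AAV can eliminate the signal, probably through degradation ahead of maturation, and you might discard a perfectly good promoter.

We recommend switching to ASV. Though listed as slow, it gives a half-life of about an hour on mNeonGreen, which is particularly vulnerable to tagging. This may not hold everywhere, as labs report differing outcomes. Bring the AAV and ASV strains, an untagged reporter at the same locus, and nonfluorescent cells. If overdegradation is responsible, the untagged strain should be visible and ASV should restore much of the signal.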